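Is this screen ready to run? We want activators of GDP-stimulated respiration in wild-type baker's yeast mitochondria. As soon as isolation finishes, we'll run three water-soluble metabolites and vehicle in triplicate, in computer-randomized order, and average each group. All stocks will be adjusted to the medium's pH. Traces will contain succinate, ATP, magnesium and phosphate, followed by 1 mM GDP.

Best answer. Acidic stocks often cause trouble, but you are matching pH. Look instead at what you expect randomization to accomplish in a single series. When one slot is inherently unlike all the others, a lottery only decides who gets it.

Your first slot can give about 2.3-fold stimulation, against about 1.25-fold over the following hours. Its increment is roughly fivefold larger, so an inactive metabolite that draws it would average more than twice the vehicle response and become a false hit. If vehicle draws it, real activators could be hidden.

Add a lead-in before you run this. Record an untreated GDP trace and keep it out of the averages. From 15–30 minutes later, run vehicle until two consecutive baseline-subtracted responses match within your usual repeatability. Then start the screen in balanced, randomized blocks, and append a vehicle trace to check that the plateau survived to the end.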